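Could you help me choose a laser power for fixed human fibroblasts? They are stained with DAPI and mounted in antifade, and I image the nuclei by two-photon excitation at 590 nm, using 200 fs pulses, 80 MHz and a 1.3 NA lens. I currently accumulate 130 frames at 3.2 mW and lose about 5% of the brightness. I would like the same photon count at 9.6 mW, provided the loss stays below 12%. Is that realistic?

It probably is. Assuming cubic bleaching and quadratic signal would predict about 14% loss and rule it out, but DAPI should not be assumed to bleach that steeply. In your conditions, expect a bleaching exponent above 1 and up to 2, against about 1.7 for signal.

Your threefold increase should make fading 3–9 times faster, well short of 27, while cutting acquisition to as few as 20 frames. Taking the worst end, the dose rises by 9/6.5, or 1.4 times, for about 7% loss. You may meet saturation beyond roughly 7 mW. A fivefold signal gain would mean 26 frames and up to about 9% loss.

Those are provisional estimates from limited evidence, so check them on your slides. Measure signal per frame, S, and drift-corrected fading rate per frame, k, on fresh fields at 3.2, 6 and 9.6 mW. Set the frame number N to your target count divided by S. For exponential decay, choose the fastest setting with 1 − exp(−kN) below 0.12. Then inspect the finished nuclei for damage and altered measurements.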